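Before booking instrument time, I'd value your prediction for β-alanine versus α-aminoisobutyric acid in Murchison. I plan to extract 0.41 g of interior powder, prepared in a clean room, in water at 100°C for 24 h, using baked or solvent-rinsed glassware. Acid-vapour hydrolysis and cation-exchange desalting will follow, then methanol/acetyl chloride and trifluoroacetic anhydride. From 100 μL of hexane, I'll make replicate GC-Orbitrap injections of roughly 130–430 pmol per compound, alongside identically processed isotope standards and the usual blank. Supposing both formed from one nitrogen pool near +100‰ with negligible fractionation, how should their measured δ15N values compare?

They should agree within measurement uncertainty, with both near +100‰ after calibration against your standards.

Each has one nitrogen, inherited from the same pool, and neither derivatising reagent adds any, so there is no dilution to correct. My one hesitation is that α-aminoisobutyric acid is sterically hindered and may acylate less completely than β-alanine. Could that separate their values? Incomplete reaction at nitrogen can fractionate it, but each compound has its own standard going through the same chemistry, including desalting. To leave a false difference, the yields would have to differ substantially between sample and standard, which is unlikely with a desalted extract and a large excess of anhydride.

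Terrestrial contamination has little leverage either. Both are non-protein amino acids that are abundant in Murchison, and you have clean interior material and a blank. Your injection amounts are reasonable, with precision likely to be roughly several per mil, depending on the ions collected.

I'd book the time, expecting a difference indistinguishable from zero on your replicate errors.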